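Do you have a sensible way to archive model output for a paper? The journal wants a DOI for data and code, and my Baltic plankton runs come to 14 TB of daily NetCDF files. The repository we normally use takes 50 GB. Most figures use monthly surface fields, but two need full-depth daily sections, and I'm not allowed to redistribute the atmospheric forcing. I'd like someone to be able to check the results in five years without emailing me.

I'd archive a subset under 50 GB that reproduces every figure and quoted number, plus everything needed to rerun the model. Journals generally accept this for large simulations, but confirm it with the editor.

Make one data deposit containing the monthly surface fields, the daily full-depth sections for just the transects and periods shown, and the values behind each figure and table. Include any budgets or integrals calculated from the full output. Use 32-bit NetCDF4 with CF metadata, shuffle and deflate level 4, and test one year to estimate the size. For scale, a 500 by 500 surface field saved monthly for 30 years is 360 MB before compression.

Give the code its own DOI, for example through a tagged release on Zenodo. Include the exact model version and your changes, parameter files, compiler details, extraction and plotting scripts, and a pinned software environment. Put the grid, initial conditions, shareable boundary and river inputs, and a restart file or two with the data. Link the records and license both, typically with CC BY for data and a code licence compatible with the model's.

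For the atmospheric forcing, record the provider, product, version, variables, period and access procedure, along with checksums and your preprocessing scripts, so that someone with their own licence can rebuild it. State the restriction in the data availability statement, and check that no forcing fields were copied into your output.

If the subset won't fit, ask for a larger quota or split it into linked records by experiment. If others are likely to reuse the full fields, approach the World Data Center for Climate or your national data centre early, and ask about cost. Otherwise, keep the 14 TB on institutional tape for five to ten years, with a service desk as the contact.

Before publishing, have a colleague remake the figures on a clean machine using only the deposits and README. Reserve the DOIs now for the manuscript, and finalise the files after review, since figures tend to change.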